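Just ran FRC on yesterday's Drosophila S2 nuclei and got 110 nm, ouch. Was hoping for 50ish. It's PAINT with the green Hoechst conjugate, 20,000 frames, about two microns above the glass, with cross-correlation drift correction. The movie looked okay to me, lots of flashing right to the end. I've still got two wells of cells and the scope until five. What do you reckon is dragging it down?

My best bet is too few good localisations. Chromatin is dense, and 20,000 frames is short for it. Flashing to the end is normal in PAINT, so you probably stopped with plenty left to collect. Next comes poor precision from green autofluorescence and dim, out-of-focus or overlapping flashes, then residual drift, since cross-correlation struggles with sparse, diffuse structures.

Spend ten minutes on yesterday's data. If FRC improves clearly between 10,000 and 20,000 frames, record longer. If NeNA precision is worse than about 15 to 20 nm, fix the background and brightness too, or 50 nm will stay out of reach. If early and late reconstructions are offset, it's drift.

If precision is poor and you're using JF503-Hoechst in PBS, try it in fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0. This brightens it in fixed E. coli without shortening the flashes. S2 nuclei may differ, so compare photons per frame and NeNA in short, unmerged movies before the long run.

In the first well, add fiducials, engage the focus lock, and use HILO on the lowest nuclei you can find. If flashes overlap or sit on a haze, dilute the probe two- to threefold. Then record 80,000 to 100,000 frames, which takes 40 to 50 minutes at 30 ms. Fiducials on the glass may be too defocused, in which case use longer cross-correlation segments.

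Save the second well for JF646-Hoechst if you have it, starting around 300 pM, as far-red background is usually lower. Merge consecutive localisations before FRC so repeats don't flatter it. At that depth, 60 to 80 nm would be respectable.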